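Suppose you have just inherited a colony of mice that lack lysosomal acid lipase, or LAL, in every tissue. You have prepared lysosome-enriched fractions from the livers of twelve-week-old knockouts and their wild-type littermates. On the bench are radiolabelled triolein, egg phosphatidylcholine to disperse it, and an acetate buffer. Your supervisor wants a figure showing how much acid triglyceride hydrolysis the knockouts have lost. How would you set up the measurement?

Most of you would sonicate the triolein with the phosphatidylcholine, or PC, and start pipetting. Your knockouts could then show roughly 100% of wild-type activity. LAL needs negatively charged phospholipids to work fully, and PC has no net charge. Liver also contains unidentified acid lipase activity that manages without them. More mice cannot repair that, so change the emulsion.

First, combine lipids to give 300 µM triolein and 45 µM of PC plus phosphatidylinositol at a 3:1 molar ratio. You can also add 17 µM bis(monoacylglycero)phosphate. Make a companion substrate with 45 µM PC as its only phospholipid, which favours the other lipases.

Second, dry the lipids, sonicate them in 100 mM sodium acetate at pH 4.5, and add 5% fatty-acid-free albumin.

Third, run a pilot in which every preparation meets both substrates under three treatments: vehicle, 20 µM Lalistat 2 to block LAL, and 20 µM orlistat to block lipases broadly. Mix substrate with an equal volume of sample containing 50 µg protein, incubate for an hour at 37 °C, and measure the fatty acid released. Hold detergent constant, since Triton X-100 depresses activity.

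Fourth, subtract the Lalistat rate from the vehicle rate. That is your LAL estimate. Report the remainder separately in absolute units, because matching totals can come from different enzymes.

Fifth, check your work. The charged substrate should widen the genotype gap, Lalistat should hardly touch the knockouts, and orlistat should remove most activity in both groups. Verify lysosomal enrichment in each genotype, as fatty livers fractionate badly.

Finally, take the pilot difference Δ and standard deviation SD from the charged substrate. For 80% power, you need about 16(SD/Δ)² + 1 mice per group.

The activation by charged lipids is well established. The evidence for complete masking with PC is thin, so let your pilot show how far it goes in this colony.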